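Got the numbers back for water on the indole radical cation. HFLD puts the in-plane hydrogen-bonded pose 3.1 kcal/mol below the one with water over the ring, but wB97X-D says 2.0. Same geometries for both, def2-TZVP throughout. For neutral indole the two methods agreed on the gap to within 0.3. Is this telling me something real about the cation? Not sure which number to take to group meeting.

Take both, and say that the in-plane pose is favoured by about 2 to 3 kcal/mol. The ordering agrees, but the 1.1 kcal/mol difference probably reflects method errors that the cation exposes. The likely contributors are:

1. HFLD treats electrostatics and induction at the Hartree-Fock level, and the missing correlation matters more for a charged radical. Agreement for neutral indole doesn't test this.

2. Your HFLD gap may use quasi-restricted (QRO) or ROHF reference energies. Only the dispersion step needs these orbitals, and UHF energies tend to be more accurate for aromatic radical cations with water, possibly because they include spin polarisation. Recompute the gap from UHF energies plus the same dispersion terms. If the spin expectation value exceeds 0.75 by more than roughly 0.2, compare all three references.

3. wB97X-D retains some delocalisation error, which can overstabilise water over the ring by sharing the hole with it. Compare the spin population on water between methods. More than a few hundredths in DFT alone points this way.

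4. def2-TZVP lacks diffuse functions, and its superposition error differs between poses and methods. Repeat with def2-TZVPD and counterpoise to see whether the gaps converge.

Also check that both poses have the same cation state by comparing ring spin densities, since indole has two fairly close ones.

The deciding calculation is DLPNO-CCSD(T1) with TightPNO and aug-cc-pVTZ on both poses, which is quite affordable at 19 atoms. The gap needs only those two energies, though counterpoise is worth adding. If they finish before the meeting, lead with that number. Otherwise, show the range and hold off on a physical interpretation of the discrepancy.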